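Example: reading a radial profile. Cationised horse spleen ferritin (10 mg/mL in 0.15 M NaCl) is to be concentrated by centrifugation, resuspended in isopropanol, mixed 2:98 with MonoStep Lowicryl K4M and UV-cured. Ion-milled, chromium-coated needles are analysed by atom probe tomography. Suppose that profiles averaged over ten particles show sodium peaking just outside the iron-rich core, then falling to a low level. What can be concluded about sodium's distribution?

I first need to ask where the sodium came from. The ferritin starts in 0.15 M NaCl, an ample source, and isopropanol is a poor solvent for removing the salt that stays with the pellet. The resin could also contain sodium, and it makes up most of the specimen. But resin-derived sodium should give a signal that rises to a plateau as I move out into the resin. Here it peaks and then falls, so the low outer level caps the resin background well below the peak. Trace resin sodium could have collected on the particles, but that would still be local enrichment, and the saline is the likelier source. A resin-only needle would help if its origin mattered.

I also wonder about the reconstruction. Mineral and organic material evaporate at different fields, which distorts ion trajectories at their boundary, and sodium can move under the field. Blurring of roughly a nanometre or two matters when the protein shell is only about 2 nm thick, and averaging ten unequal cores adds to it. That limits how precisely I can place the peak, but it is unlikely to turn a uniform distribution into a distinct maximum at the core's edge.

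I conclude that sodium is concentrated in a zone around the iron-rich core, in the region of the mineral surface and protein shell, with little in the surrounding resin. It is most likely retained from the saline. This describes the average embedded particle, and does not establish specific binding sites or the distribution in hydrated ferritin.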